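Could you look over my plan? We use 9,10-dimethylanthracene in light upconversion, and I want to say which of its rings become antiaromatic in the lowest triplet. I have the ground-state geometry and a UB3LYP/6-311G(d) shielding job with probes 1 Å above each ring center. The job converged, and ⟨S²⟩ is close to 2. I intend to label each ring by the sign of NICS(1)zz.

Check the outer rings before labeling them. In small acene triplets, UB3LYP runs roughly 10–30 ppm more positive than full π-space CASSCF, even with clean ⟨S²⟩, so nonaromatic rings can look antiaromatic. Rerun the triplet with CASSCF-GIAO in Dalton, making all fourteen π electrons and fourteen π orbitals active. If that is unaffordable, add UHF-GIAO at the same geometry and basis, since it usually errs the other way. Keep the labels on which UHF and UB3LYP agree. Where modest values straddle zero, report both and call the ring probably nonaromatic.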